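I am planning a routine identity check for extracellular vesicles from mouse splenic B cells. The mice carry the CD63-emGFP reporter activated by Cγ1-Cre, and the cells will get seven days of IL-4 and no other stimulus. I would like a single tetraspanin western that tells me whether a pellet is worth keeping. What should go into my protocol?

My instinct is to use CD63, given the reporter, but I have to choose by stimulus. With only IL-4, pellets from these cultures show CD9 dependably, while CD63 and CD81 can't be counted on. It takes LPS together with IL-4 to make all three strong. A CD63 rule could have me throwing away usable material.

So I need CD9, and I need to know how much of it the serum supplies. I'll incubate complete medium without cells for the same week, spin it identically, and load the pellet from a matching volume next to 10 µg of sample, non-reduced.

On the first run I'll add an LPS plus IL-4 culture and probe for all three, which will show whether the antibodies work. If the blank has about as much CD9 as my sample, that band can't qualify anything. If my sample is clearly stronger, I have support for the marker, though debris could still contribute.

I'll write the keep rule as CD9 clearly above cell-free medium, with no requirement for CD63 or CD81.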